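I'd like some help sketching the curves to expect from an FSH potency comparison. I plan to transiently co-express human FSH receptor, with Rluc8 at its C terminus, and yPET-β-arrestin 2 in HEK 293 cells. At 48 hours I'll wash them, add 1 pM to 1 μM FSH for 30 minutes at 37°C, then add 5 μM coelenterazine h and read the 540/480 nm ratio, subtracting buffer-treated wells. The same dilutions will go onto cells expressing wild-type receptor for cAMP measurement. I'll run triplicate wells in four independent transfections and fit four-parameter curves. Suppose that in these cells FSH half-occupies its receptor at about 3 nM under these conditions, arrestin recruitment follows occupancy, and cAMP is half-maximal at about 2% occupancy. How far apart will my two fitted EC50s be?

I picture a receptor at the cell surface after 48 hours, carrying luciferase on its cytoplasmic tail. FSH binds on the other side of the membrane, so the tag is unlikely to alter binding much, although it could reduce expression or hinder arrestin. Lower expression would mainly shrink the signal, and the stated 3 nM half-occupancy, with recruitment following occupancy, already fixes the midpoint. The cAMP cells carry untagged receptor, so the fusion cannot affect their reserve.

After the wash, the cell meets hormone for 30 minutes. At picomolar doses, a few receptors slowly fill, and each activates many G proteins. Could the cells drain the well of FSH? Taking roughly 50,000 cells with 100,000 receptors each, 2% occupancy removes about 0.2 fmol, against 3 to 6 fmol in 50 to 100 μl at 60 pM. That loss is too small to matter much.

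At nanomolar doses, receptors fill faster, become phosphorylated, collect arrestin and begin to internalise. When coelenterazine arrives, it enters the cell and reaches internalised luciferase too, while FSH remains present, so the cell is still stimulated during the read. Binding may not have fully equilibrated, but the 3 nM value applies to these conditions. Even strongly time-limited binding would only reduce the predicted separation to roughly 35-fold.

For simple binding, 2% occupancy requires 3 nM × 0.02/0.98, or about 61 pM. I would therefore sketch cAMP with an EC50 near 60 pM and arrestin BRET with an EC50 near 3 nM, about 50-fold or 1.7 log units apart. With slopes near one, cAMP rises from 10% to 90% between roughly 7 pM and 0.5 nM, and BRET between 0.3 and 27 nM, so your dilutions cover both curves. The gap reflects amplification and receptor reserve, and does not by itself show ligand bias.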